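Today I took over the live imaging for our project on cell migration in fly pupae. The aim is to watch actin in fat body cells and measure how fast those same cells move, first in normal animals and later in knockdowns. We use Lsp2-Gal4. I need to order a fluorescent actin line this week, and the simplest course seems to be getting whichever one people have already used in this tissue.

Following precedent could land me with GMA-GFP, which shifts the speed of these cells for unknown reasons. I might never notice, since it lacks the dense, static mesh and heavy bundles that accompany slowing by Utrophin-GFP. I will order LifeAct-GFP. Whatever its reputation in other tissues, it makes no significant difference to speed with this driver.

That advice rests on a few particular transgenes, so my insertion needs checking. I want roughly 20 pupae with nuclear mCherry alone and 20 with LifeAct-GFP added, filmed for three hours from about 16 hours after puparium formation. Driver, body region and frame interval must match. Each corrected nuclear track of 90 minutes or more gives a path length over time, and each pupa gives one mean. The ratio of reporter to control speed, minus one, is my bias. Its confidence interval should stay well short of 15%, since a real knockdown effect can be that small.

I also need confocal movies showing rear-peaking waves and a mobile, partial meshwork. Then I can build the knockdown stocks.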